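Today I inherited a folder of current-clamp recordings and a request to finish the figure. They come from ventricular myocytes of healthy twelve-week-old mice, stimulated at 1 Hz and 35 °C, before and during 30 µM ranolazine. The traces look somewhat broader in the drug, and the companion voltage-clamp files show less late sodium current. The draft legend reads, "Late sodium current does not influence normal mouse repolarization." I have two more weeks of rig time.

I cannot keep that legend, because it assumes ranolazine touched nothing else. Removing an inward current should shorten the action potential, so broadening alongside confirmed block points to a second action. Prolongation is in fact the expected response to this concentration in mouse cells, even though IKr is negligible. Any shortening from late current block could be hidden underneath it.

First I will quantify each cell as 100 × (APD90 in drug − starting APD90)/starting APD90. Then I will collect vehicle recordings of equal duration, in case the broadening is simply drift.

Most of my rig time should go to 10 µM eleclazine, the more selective compound. I will check that it suppresses late current, then measure APD90 and APD90 − APD25. I expect even these healthy cells to shorten, though the supporting evidence is sparse and my first recordings must establish how much.

If the two blockers move APD90 in opposite directions, I will write that basal late current appears to contribute and that ranolazine probably has additional, unidentified targets.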